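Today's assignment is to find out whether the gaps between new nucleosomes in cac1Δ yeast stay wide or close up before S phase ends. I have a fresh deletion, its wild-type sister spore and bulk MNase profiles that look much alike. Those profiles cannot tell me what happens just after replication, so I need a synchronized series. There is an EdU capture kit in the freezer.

The kit is tempting, but releasing into 50 μM EdU can provoke the mutant's checkpoint and obstruct replication while sparing its sister. Persistent gaps could then reflect my label, and waiting would not help. The evidence is only qualitative, and lower doses are unvalidated, so any EdU version would need progression and checkpoint controls.

I'll give both spores a density shift instead. Once growth on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate has made their DNA heavy, they get 90 minutes of alpha factor, then 60 more in light rich medium. I'll release at 23°C without analogue and fix from about 33 through 80 minutes.

Purified MNase products go into CsCl, 1.4 g per gram of Tris-EDTA, for vertical spins at 65,000, 50,000 and 28,000 rpm lasting 50, 18 and 3.5 hours respectively. I'll dialyse and sequence the copied heavy-light DNA alongside its uncopied heavy-heavy reference.

If spreading from origins matches between strains, I can compare promoter-aligned peaks over time. The expected widening is only about 5 bp, so I want dinucleosome lengths to agree.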